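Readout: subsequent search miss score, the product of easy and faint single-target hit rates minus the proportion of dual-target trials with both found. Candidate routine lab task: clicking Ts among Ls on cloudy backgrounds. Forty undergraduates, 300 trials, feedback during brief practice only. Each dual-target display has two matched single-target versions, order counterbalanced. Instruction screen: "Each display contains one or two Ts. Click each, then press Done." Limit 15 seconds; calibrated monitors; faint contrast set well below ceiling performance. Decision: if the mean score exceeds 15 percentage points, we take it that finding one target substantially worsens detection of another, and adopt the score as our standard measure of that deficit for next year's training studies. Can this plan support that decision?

The product of the single-target hit rates predicts dual-target success if detections are independent and each target receives comparable search in both trial types. A shortfall measures a detection deficit only if other departures from these conditions are small.

Matched displays and counterbalancing deal with target placement and order, while calibration and faint contrast prevent a ceiling. Differences in ability or display difficulty should correlate the two detections positively, lowering the score. With 100 trials of each type and forty participants, even a between-person standard deviation of 12 points gives a standard error near two.

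Comparable search is harder to establish. In radiology, where the problem of subsequent misses arose, an image may contain nothing, so the observer must decide when to give up even before finding anything. Here the instructions guarantee a target. Someone facing a lone faint T knows to continue until it appears, or to guess as time expires. Someone who has found an easy T has only about an even chance of another being present and can reasonably press Done. The baseline therefore benefits from a certainty that the second search lacks.

The 15-second limit caps this advantage without equalizing effort. Suppose easy detection is 0.95, and faint detection is 0.70 with guaranteed presence but 0.50 whenever presence is uncertain, whether or not anything has been found. The score is then 0.95 × 0.70 − 0.95 × 0.50, or 19 points. The threshold could thus be crossed without any impairment, and training could lower the score merely by changing willingness to continue.

The plan cannot support the decision as written. It should include a substantial share of target-absent displays, with the instruction changed to "zero, one or two Ts," before the 15-point criterion is applied.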